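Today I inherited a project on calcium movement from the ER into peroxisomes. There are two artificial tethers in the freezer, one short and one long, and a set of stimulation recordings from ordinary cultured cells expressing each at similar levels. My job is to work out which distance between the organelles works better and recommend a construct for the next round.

I cannot read distance from these recordings. Despite similar expression, the linkers may change how much tether reaches peroxisomes and where they sit. I will measure both and compare cells where they overlap.

Native contacts could also flatter a weak construct. I need both tethers and a non-bridging control, each with and without ACBD5 knockdown, then a test of the interaction across transfections. Evidence for this is sparse, so I will pilot it. Until gaps are measured and the alternatives excluded, any difference is a construct effect.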